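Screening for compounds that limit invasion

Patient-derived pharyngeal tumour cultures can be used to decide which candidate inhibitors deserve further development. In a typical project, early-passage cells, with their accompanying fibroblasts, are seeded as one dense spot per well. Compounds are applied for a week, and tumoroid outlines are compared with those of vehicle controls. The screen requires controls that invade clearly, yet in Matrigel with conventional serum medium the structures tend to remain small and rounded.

A hit list is trustworthy only if the matrix lasts as long as the screen. Supplementing with collagen I puts this at risk, because fibroblasts contract the fibres and can ruin the gel after roughly five days. A contracted well may then pass for an inhibited one, while a compound that weakens pulling may appear to promote spread.

The invasive stimulus should instead be soluble. Coat each well of a 96-well plate with 30 µL of unsupplemented Matrigel at 4 mg/mL, allow two hours for gelling, and spot 5,000 cells in 5 µL on top. Culture them in one part complete Endothelial Cell Growth Medium 2 to one part conditioned medium. The latter is taken from cancer-associated fibroblasts at 80–90% confluence, centrifuged and sterile-filtered. One frozen pool should serve the entire screen.

Score both area and perimeter²/(4π × area), which rises above one as an outline departs from a circle. Experience with this system is still slight, so qualify every isolate by showing that untreated wells invade without gel retraction for all seven days.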